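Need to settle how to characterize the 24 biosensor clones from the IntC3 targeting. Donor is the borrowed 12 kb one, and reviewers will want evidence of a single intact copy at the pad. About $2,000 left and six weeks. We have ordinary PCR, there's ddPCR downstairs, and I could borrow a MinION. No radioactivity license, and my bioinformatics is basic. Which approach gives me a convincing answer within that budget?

Use junction PCR followed by ddPCR. Sequence the borrowed donor first, since your primers depend on its map. If it carries both attB and attL, IntC3 tends to insert it whole into an attP pad through attL, so design primers for that route as well as attB entry and a backbone-free insert.

Screen all 24 for both junctions, the empty pad and backbone. Run ddPCR on the best six to eight with two cargo assays, using restriction-digested DNA to separate tandem copies and a reference whose copy number is known in your line.

For three single-copy finalists, amplify the whole insert in overlapping 4 to 7 kb pieces anchored in both genomic flanks. Send these for commercial nanopore sequencing, which returns finished sequences. Allow roughly $1,200 to $1,600 and four weeks.

If copy number stays ambiguous, a digoxigenin Southern needs no radioactivity license. Cas9-enriched MinION sequencing resolves rearrangements better, but a first attempt could consume most of your budget.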